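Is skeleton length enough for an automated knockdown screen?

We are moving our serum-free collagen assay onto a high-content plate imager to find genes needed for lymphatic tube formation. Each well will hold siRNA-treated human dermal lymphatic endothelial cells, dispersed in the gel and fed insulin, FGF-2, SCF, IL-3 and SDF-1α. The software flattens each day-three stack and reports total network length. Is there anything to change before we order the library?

You could end up calling genes tube regulators in a screen that contained hardly any tubes. Your medium suits blood endothelium, but dermal lymphatic cells in it mainly form cords with few lumens, which appear to disassemble. A flattened skeleton counts solid and hollow structures alike.

Fix the culture first. As soon as the collagen sets, feed with your five factors plus forskolin (10 µM) and IBMX (100 µM) to raise cyclic AMP, SB239063 (10 µM) to inhibit p38, and tubacin (10 µM) to inhibit HDAC6. Replace this complete medium at 48 hours and fix at 72. Branching networks should open lumens during that interval, with no need for VEGF-C or phorbol ester.

Support for this recipe is largely visual and comes from a single group, so pilot it with and without drugs. Stain for CD31 and inspect confocal side views before trusting the software, then measure tube area at preset positions. Treat knockdowns with no effect cautiously, since the drugs could conceal a response.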